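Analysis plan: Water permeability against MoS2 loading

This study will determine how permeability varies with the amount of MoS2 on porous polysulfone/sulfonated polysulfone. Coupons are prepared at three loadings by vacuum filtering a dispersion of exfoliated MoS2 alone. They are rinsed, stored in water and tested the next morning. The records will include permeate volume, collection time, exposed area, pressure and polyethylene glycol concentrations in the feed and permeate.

Peeling during water storage is a concern for never-dried coatings built by alternate dipping with a polycation, and those benefit from brief drying. These films are vacuum filtered and contain no spacer, so drying would restack them irreversibly. They will therefore stay wet throughout, as planned.

We will calculate permeability as volume/(area × time × pressure) and steady-state rejection as one minus the ratio of permeate to feed concentration. We will report the mean and spread of both at each loading, with the bare support as a reference.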